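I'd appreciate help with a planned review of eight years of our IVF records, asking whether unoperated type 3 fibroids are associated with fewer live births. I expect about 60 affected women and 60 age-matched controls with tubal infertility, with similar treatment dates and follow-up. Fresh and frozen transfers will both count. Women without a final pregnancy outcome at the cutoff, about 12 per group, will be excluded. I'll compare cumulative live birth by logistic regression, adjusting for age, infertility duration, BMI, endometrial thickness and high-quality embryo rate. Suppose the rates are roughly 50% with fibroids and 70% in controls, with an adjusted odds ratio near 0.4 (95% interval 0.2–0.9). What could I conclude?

I'll follow the women from treatment to the final count. Each produces embryos, which are transferred fresh, frozen for later or lost. Counting both transfer types captures births that a fresh-only analysis would leave behind, and using live birth captures both failed implantation and miscarriage.

The remaining exit is an unresolved outcome, perhaps an ongoing pregnancy or unused embryos. Could that create the gap? If 60 per group becomes 48, I have roughly 24 births against 34. To erase that difference, the 12 excluded fibroid patients would need about ten more births than the 12 excluded controls. With equal exclusions and similar dates and follow-up, that is implausible. A smaller imbalance could shift the absolute rates or push the interval across 1, so I would report why outcomes were pending, but I expect the direction to hold.

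Next, the births enter the regression. Endometrial thickness might be one route by which a fibroid touching the lining acts, so adjusting for it could remove part of the effect. That would more likely shrink the association than create it, and the crude odds ratio, about 0.43, is already close to the adjusted one.

I would conclude that unoperated type 3 fibroids are associated with lower cumulative live birth than in comparable tubal-infertility patients at your centre, by about 20 percentage points. The odds are about 60% lower, the probability is about 30% lower, and the interval allows anything from a modest to a large deficit. These records would not establish causation or show that surgery helps.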